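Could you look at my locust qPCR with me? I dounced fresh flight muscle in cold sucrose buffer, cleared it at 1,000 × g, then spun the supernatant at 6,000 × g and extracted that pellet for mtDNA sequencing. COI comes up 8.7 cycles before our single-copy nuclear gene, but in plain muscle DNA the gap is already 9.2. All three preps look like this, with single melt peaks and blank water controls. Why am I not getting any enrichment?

My best bet is that you're extracting the wrong pellet. Plenty of nuclear DNA can survive 1,000 × g and come down at 6,000 × g, while many mitochondria stay suspended. Spin the 6,000 × g supernatant at 13,000 × g for 10 minutes at 4 °C and extract that pellet. The half-cycle difference is small, so read it as no enrichment.

Locusts may need a different middle spin, so try 2,000, 4,000, 6,000 and 8,000 × g, choosing the widest final gap with enough DNA. Two other causes are possible:

- Flight muscle mitochondria are large and easily trapped among myofibrils, so many can pellet at 1,000 × g. Filter through fine nylon mesh, clear at 300 to 500 × g for 5 minutes, then gently rehomogenize and respin that pellet. Pool the supernatants before the middle spin.
- Released chromatin sticks to mitochondria and resists washing. Use a loose pestle, then treat the resuspended pellet with DNase I (100 µg/mL in sucrose buffer with 5 mM free magnesium, 30 minutes at room temperature). Stop with 20 mM EDTA and wash twice before lysis.

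To tell these apart, run both assays on equal proportions of homogenate, all three pellets and final supernatant, and DNase-treat half the final pellet. A much wider gap at 13,000 × g means you had the wrong pellet. Most COI in the first pellet implicates the clearing spin. A later nuclear Cq after DNase, with COI barely changed, implicates chromatin.

Locust genomes are about 6 Gb or more, so your 9.2 cycles means only around 0.1% mtDNA. Aim for a gap of 13 or more. If you only need the mitogenome, 2 Gb of plain muscle reads should give over 100×, though watch for nuclear mitochondrial copies when calling variants.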